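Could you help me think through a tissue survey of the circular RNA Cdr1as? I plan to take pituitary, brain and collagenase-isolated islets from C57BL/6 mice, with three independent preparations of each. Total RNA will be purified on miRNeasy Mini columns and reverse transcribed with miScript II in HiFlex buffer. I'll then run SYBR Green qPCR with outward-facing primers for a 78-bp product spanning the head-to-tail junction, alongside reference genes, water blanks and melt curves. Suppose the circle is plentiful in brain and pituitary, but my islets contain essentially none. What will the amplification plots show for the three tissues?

Brain and pituitary will give clear sigmoidal curves that cross threshold early, while the islet traces will stay flat or rise only very late, close to the water blanks. As a rough guide, expect Cq values around 18 to 25 for the positive tissues and above 35, or undetermined, for islets. Reference genes should amplify normally in all three, confirming that the islet cDNA is sound.

The contrast arises because your primers face each other only when back-splicing joins the end of the sequence to its beginning. You might wonder whether genomic DNA carried through the columns could give the islets a false signal. On the chromosome, however, the primers point away from each other and the junction is absent, so that DNA cannot supply the 78-bp product. HiFlex reverse transcription includes random priming, so the circle is copied despite having no poly(A) tail.

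Brain and pituitary should share a single melt peak. Any late islet signal with that peak suggests trace template, whereas a lower-melting peak shared with the blanks suggests primer dimer.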